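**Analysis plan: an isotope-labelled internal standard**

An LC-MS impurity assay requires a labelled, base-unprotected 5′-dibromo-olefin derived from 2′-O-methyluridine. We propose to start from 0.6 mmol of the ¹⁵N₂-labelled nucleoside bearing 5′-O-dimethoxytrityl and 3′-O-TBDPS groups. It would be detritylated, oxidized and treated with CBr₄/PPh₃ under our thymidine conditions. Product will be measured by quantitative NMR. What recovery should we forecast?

A forecast copied from thymidine would be far too high, and blaming the shortfall on slow reaction would waste more labelled material. Unprotected 2′-O-methyluridine gives extremely low yields and a highly polar compound that longer or hotter treatment does not convert. The isotope label will not alter that.

We will instead install an N3-benzoyl before detritylation, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. The remaining conditions will be copied exactly, since the yield belongs to the whole sequence.

Detritylation takes one hour in 3% trichloroacetic acid/dichloromethane with triethylsilane (3.1 equivalents). Oxidation uses IBX (2.5–2.6 equivalents) in acetonitrile for two hours at 85 °C behind a shield, followed by cooling, filtration and co-evaporation with anhydrous acetonitrile. The aldehyde is added dropwise at 0 °C to CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed for 30 minutes in dry dichloromethane at 0 °C, then stirred for two hours at room temperature.

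We will forecast about 35% over four steps, or 0.2 mmol of benzoylated olefin, and budget separately for debenzoylation.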